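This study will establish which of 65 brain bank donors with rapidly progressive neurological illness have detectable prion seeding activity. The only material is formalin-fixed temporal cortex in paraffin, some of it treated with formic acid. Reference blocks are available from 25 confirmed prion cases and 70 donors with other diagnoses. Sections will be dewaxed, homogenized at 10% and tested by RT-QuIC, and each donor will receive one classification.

Classification will use a single dilution. Accepting any reaction could inflate the count, because dewaxed negatives can react at 10⁻² to 10⁻³, although not every laboratory sees this.

**Sectioning.** Every block will receive two new blades, one for defacing and one for sampling. Reactive negatives and suspect samples will be recut likewise and retested, since carry-over can recur even in fresh homogenate.

**Calibration.** Reference blocks will be matched for formic acid treatment, with some reserved for independent validation. Positives, including weak ones, and at least three dozen negatives will be titrated from 10⁻² to 10⁻⁸. Once carry-over is excluded, we will fix the best-separating dilution, provisionally 10⁻⁴ tissue (homogenate diluted 1:1,000 in PBS with 0.1% SDS and N-2).

**Scoring.** Four wells will each receive 2 µL into 98 µL, with reader settings held constant. Positivity requires at least two rising wells and an average peak fluorescence exceeding the negative samples' mean plus five standard deviations. One rising well triggers four more, with all eight judged together. Reactivity confined to 10⁻² or 10⁻³ will prompt immunohistochemistry, since dilution can miss weak cases.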